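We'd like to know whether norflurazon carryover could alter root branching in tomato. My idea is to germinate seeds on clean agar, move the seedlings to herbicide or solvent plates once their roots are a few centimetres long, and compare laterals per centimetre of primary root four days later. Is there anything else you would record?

Your roots will contain tissue formed both before and during exposure. In young Arabidopsis moved to fluridone, emerged laterals can rise on the former and fall on the latter, so pooling can conceal both responses. For tomato on norflurazon that is only a risk, and higher density could be entirely a length effect.

Mark each tip at transfer. At harvest, count laterals and measure length on each side of the mark, then compare matching zones with your transferred controls. Assume neither direction, and interpret density only after seeing both zones.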